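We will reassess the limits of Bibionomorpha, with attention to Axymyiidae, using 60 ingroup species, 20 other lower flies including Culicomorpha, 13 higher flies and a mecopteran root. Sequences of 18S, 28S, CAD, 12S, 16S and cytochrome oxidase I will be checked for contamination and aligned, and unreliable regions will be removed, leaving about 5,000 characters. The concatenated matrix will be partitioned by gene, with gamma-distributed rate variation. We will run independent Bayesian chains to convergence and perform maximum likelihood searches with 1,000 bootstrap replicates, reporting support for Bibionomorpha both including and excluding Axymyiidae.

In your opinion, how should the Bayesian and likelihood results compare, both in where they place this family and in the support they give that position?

Let's write down what the two analyses share: the matrix, the partitions and essentially the same likelihood model. With about 5,000 characters and converged chains, they should favour much the same tree. What differs is the measure of support. A posterior weighs trees given these exact data, while a bootstrap asks whether the grouping survives resampling. On a short, ancient branch, a small excess of favourable sites can give a high posterior and a modest bootstrap.

Could fast-evolving Culicomorpha draw Axymyiidae towards the outgroups? We would need Axymyiidae to have a long branch or similar base composition too, with enough convergence to outweigh the true signal. Gamma rates, trimming and broad outgroup sampling reduce that risk. Any remaining bias would act on both methods, so it would not make them disagree, although comparing them would not expose it either.

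We should therefore expect the same placement from both, or differences only across weakly supported branches, with Bayesian support higher. As a rough illustration, a posterior of 0.95 could accompany a bootstrap of 50–70%. We would regard that combination as a tentative placement, since agreement on the same data is not independent confirmation.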